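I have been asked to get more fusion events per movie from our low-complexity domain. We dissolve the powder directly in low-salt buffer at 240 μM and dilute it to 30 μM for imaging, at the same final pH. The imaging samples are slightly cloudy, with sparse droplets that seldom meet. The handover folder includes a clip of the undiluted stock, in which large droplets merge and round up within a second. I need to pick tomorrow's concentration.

Could adding protein backfire? It can when a sticky domain, dissolved at high concentration, stalls as tiny droplets that touch without merging. Dilution is then the way to get growth. But our stock already makes large, rapidly fusing droplets at 240 μM, so that arrest is absent even at the top of my range. I am simply short of collisions.

I will raise the concentration as usual, since droplet volume fraction grows in proportion to the excess over saturation. Tomorrow I will use 120 μM and film at our normal sample age.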